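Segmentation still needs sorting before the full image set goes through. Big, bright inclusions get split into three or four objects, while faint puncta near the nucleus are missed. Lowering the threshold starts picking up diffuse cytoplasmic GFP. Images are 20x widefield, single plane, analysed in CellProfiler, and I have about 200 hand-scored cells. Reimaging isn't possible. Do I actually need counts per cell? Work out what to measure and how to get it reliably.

No, I probably don't need counts, and single-plane 20x widefield can't give reliable ones anyway. I'll use the fraction of cells with at least one inclusion, which makes splitting irrelevant. The fraction of each cell's GFP within inclusions can be a secondary measure, provided the pixels aren't saturated.

In CellProfiler, I'll correct illumination, segment nuclei and propagate to cells. Then I'll detect inclusions in two passes. Bright ones get a high threshold with declumping off. For faint ones, I'll remove diffuse GFP with EnhanceOrSuppressFeatures set to Speckles, starting with a feature size just above punctum diameter, perhaps 5 to 10 pixels, then threshold. I'll merge the masks and use RelateObjects against whole cells, since a cytoplasm-only mask could be discarding puncta that overlap the nucleus.

I'll tune on half the hand-scored cells and test on the rest, aiming for roughly 90% sensitivity and specificity, then check some control wells and freeze the settings. Exporting GFP intensity per cell will let me compare conditions at matched expression and catch bright, diffuse cells being called positive.

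If faint puncta remain unreliable, I'll classify whole cells in CellProfiler Analyst using texture and maximum-to-median intensity. Failing that, I'll score only clear inclusions and state that limit.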